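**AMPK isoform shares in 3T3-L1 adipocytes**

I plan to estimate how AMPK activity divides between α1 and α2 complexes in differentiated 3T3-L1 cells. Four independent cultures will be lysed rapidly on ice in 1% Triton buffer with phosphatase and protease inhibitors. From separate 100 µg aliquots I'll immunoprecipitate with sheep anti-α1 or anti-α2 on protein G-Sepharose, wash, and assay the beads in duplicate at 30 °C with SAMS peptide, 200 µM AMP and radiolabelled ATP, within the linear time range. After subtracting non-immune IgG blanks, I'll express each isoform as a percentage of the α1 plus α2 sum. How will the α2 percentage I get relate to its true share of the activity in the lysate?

I start from where this assay comes from. The SAMS assay and isoform immunoprecipitations were worked out largely on rat liver and muscle. They rely on the kinase being soluble, its Thr172 phosphorylation surviving extraction, and the antibodies recognising native complexes. Mouse adipocytes should meet those conditions: their AMPK is extracted by Triton, rapid cold lysis with inhibitors preserves phosphorylation, and the subunits are highly conserved between rat and mouse. The obvious difference is triglyceride, but that floats off on clearing, and washing the beads removes residual lipid along with competing kinases. Both aliquots also come from one lysate, so any shared loss cancels in the ratio.

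What wouldn't cancel is the anti-α2 capturing less of its target than the anti-α1, or inhibiting what it captures. How large would that have to be? If I measured 10% α2, a twofold relative shortfall would put the truth at about 18%, and concealing an equal split would take a ninefold shortfall. With only 100 µg of lysate, a normal amount of antibody should be in ample excess. Such antibodies are also usually raised against divergent sequences outside the kinase domain, and α2 is routinely assayed successfully on beads from muscle. I see no reason for a large selective loss in adipocytes, and blotting the unbound fractions would readily confirm capture.

I also wonder about AMP, which can stimulate α2 complexes somewhat more than α1. At 200 µM, both are near full allosteric activation, so this defines the conditions of the comparison without distorting what the lysate would do under those conditions.

I therefore expect my α2 percentage to approximate its true share of AMP-stimulated SAMS kinase activity in the lysate, without a substantial systematic underestimate. I'll run it as planned, taking the lysate from beneath the fat layer, and read a small α2 percentage as a small contribution.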